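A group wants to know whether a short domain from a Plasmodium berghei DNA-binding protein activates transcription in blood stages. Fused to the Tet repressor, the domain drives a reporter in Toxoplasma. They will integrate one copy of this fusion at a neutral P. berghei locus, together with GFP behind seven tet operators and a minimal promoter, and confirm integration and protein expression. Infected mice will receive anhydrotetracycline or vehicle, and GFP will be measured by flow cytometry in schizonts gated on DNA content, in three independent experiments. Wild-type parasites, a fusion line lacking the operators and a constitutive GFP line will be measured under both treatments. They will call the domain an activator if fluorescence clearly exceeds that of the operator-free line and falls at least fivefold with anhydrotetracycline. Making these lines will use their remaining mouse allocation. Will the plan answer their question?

Several ordinary sources of false fluorescence are well covered. Wild-type parasites establish autofluorescence, and gating on DNA content limits differences in developmental stage. The constitutive line would reveal whether anhydrotetracycline lowers GFP by harming the parasites or their translation. A single copy at a neutral locus removes most concern about dosage and position. Persistent GFP could blunt the response to the drug, but that would tend to hide an activator rather than create one.

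The two criteria for success deserve closer attention because they test the same thing. Removing the operators prevents the fusion from binding, and so does adding anhydrotetracycline. Passing both shows that expression depends on the protein occupying the promoter. Neither comparison separates the Plasmodium domain from the Tet repressor to which it is attached.

Could the repressor raise expression by itself? It has no conventional activation domain and is usually inert in this role. However, seven bound dimers beside a minimal promoter could displace a nucleosome or expose a cryptic start site, and the very AT-rich sequence of Plasmodium makes weak promoters hard to predict. Nothing supplied establishes how this reporter responds to repressor alone. The Toxoplasma result makes real activation more likely, but it comes from different chromatin and different transcriptional machinery. If occupancy alone were sufficient here, fluorescence would exceed the operator-free level and fall with the drug, and an inactive domain would be declared an activator.

That is the less likely explanation for a positive result, but it bears directly on the question, and no mice will remain to test it afterwards. The operator-free line is the most dispensable, since drug treatment already shows what happens when binding is lost.

The plan should therefore be changed before any lines are made. The group should replace the operator-free line with one expressing Tet repressor alone, with the same locus, operators and reporter, and confirm comparable nuclear protein levels. Drug-sensitive fluorescence clearly above that line would justify calling the domain an activator, at no extra cost in mice.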